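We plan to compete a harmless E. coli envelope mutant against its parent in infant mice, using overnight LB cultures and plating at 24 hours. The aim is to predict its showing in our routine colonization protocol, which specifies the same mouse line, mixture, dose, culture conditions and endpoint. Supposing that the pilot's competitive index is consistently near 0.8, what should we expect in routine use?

You are sampling just one preparation history, which is often risky, because cells carry the state that they acquired beforehand into a challenge. Some envelope mutants look normal in stationary phase and compete almost evenly, yet colonize very poorly when dosed during exponential growth.

That misleads people when they extend an overnight result to other starting states, or to the gene's importance in general. Your routine protocol uses overnight cultures too. Any advantage that they give the mutant will be there each time, and belongs in your estimate.

Expect about 0.8, with ordinary scatter between animals. Run the pilot as planned, dividing each recovered mutant-to-parent ratio by the plated input ratio, and quote the geometric mean as the index for stationary-phase inocula at 24 hours.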